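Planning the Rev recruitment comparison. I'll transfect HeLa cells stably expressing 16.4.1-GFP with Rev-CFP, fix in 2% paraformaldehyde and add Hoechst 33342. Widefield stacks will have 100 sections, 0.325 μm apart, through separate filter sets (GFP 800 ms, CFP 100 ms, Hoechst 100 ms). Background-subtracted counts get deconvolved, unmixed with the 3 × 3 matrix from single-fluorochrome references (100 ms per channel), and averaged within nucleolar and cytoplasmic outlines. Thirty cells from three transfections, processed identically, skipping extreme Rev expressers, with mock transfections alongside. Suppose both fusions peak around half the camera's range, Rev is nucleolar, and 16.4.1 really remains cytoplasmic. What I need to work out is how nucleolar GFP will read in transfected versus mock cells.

Let's follow the light from a nucleolus containing plenty of Rev-CFP and no 16.4.1-GFP. Some CFP fluorescence gets through the GFP filter set, and unmixing should remove it, provided the matrix describes the images we give it. Here the references use 100 ms in every channel, while our experimental GFP channel collects for 800 ms. We're unmixing counts, and neither background subtraction nor deconvolution corrects for that exposure difference.

Let's call the nucleolar CFP signal C, and the fraction appearing in the GFP channel at equal exposures a. Our matrix expects a leak of aC, but the camera collects 8aC. We therefore remove only about an eighth of it, leaving roughly 7aC assigned to GFP.

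Is that enough to matter? Both fusions peak at around half the camera's range, so C is comparable to the brightest real GFP signal. For illustration, a leak of just 2% would leave false nucleolar GFP at roughly 14% of that peak, and a 10% leak would leave roughly 70%. We'd need leakage well below 1% to ignore it, which is unlikely for CFP and GFP even with separate filter sets. Our mock cells have no CFP, so they can't reproduce the artefact, and skipping extreme expressers won't help because ordinary expression is enough.

So we should expect nucleolar GFP to read clearly higher in transfected cells than in mocks, rising with Rev-CFP brightness and looking like recruitment even though 16.4.1 stays cytoplasmic. To fix it, we divide each background-subtracted channel by its exposure time before unmixing, or equivalently multiply the matrix's GFP detection-channel coefficients by eight. We could also retake the references at the experimental exposures, avoiding saturation. Then we check cells expressing only Rev-CFP, which should unmix to essentially zero GFP. With that correction, transfected and mock nucleoli should both read near background.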